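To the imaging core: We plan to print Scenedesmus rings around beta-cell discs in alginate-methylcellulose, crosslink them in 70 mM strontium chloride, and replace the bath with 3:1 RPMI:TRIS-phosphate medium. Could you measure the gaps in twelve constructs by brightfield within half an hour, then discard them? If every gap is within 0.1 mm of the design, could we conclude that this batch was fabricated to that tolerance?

Your workflow sends living cells from a gelling bath straight into a medium intended mainly for others. Such transfers can have consequences that early pictures miss. In this system the algae can look normal and then die over several days. Five minutes in their own TRIS-phosphate medium immediately after crosslinking prevents that, for reasons unknown, while rinsing achieves little.

To mislead you, though, that decline would have to affect what you measure. You want the positions of gel edges in the first half hour, and the constructs will then be discarded. Whether the algae would have lived to day four cannot change those distances.

So yes, that result would show that the freshly made gaps meet your tolerance. Crosslink for ten minutes, change directly to the blend as planned, and bring us the plate.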